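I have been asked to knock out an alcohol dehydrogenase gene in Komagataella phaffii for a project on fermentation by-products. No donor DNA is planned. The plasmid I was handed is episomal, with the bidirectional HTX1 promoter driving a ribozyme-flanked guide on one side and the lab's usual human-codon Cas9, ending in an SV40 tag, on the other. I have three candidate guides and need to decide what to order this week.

The main thing is to check which nuclease is attached to that localization signal before I change anything. I remember that SV40 becomes a problem in this yeast when the design is copied over to MAD7. Human-codon MAD7 with SV40 usually makes hardly any mutants, and there I would use the host's Set7 signal together with an exact coding sequence validated alongside it.

My plasmid encodes Cas9, though. Human codons plus SV40 is the established, successful design for that enzyme, so I have no reason to swap the signal or resynthesize the gene. I only need to order the guides and genotyping primers.

I will confirm that each target has an adjacent NGG PAM, clone the three guides separately, and transform them alongside an empty vector. Then I will sequence across the cut site in about ten colonies per guide and look for frameshifts. If the edited fraction p were 0.5, the chance of at least one mutant, 1 − (1 − p)^10, would exceed 99%. Finally I will restreak a confirmed mutant and cure it of the plasmid without selection.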